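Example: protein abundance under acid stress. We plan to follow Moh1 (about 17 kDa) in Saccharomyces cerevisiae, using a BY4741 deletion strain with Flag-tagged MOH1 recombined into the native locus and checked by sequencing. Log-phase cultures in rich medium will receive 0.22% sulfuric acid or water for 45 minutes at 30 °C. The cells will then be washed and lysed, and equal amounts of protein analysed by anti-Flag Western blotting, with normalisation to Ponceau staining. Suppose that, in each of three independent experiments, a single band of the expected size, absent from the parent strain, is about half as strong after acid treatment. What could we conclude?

We could conclude that 45 minutes of sulfuric acid treatment lowers Flag-Moh1 to about half its control level, relative to total protein.

The band has the expected size and is absent from the parent strain, which identifies it as Moh1. Expression from the native locus keeps the gene in its normal regulatory setting, Ponceau normalisation avoids relying on a housekeeping protein that might itself respond to acid, and three independent experiments show that the drop is reproducible.

Might the tag disturb such a small protein? A Flag epitope adds only about 1 kDa, and the same tagged protein is present in both treated and control cultures. Any general effect on folding or stability would be shared. To create this difference, the tag would have to cause loss specifically under acid stress, and nothing here suggests that it does.

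The blot does not distinguish reduced synthesis from faster degradation, but it answers the question asked: Moh1 abundance falls roughly twofold under this acid stress.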